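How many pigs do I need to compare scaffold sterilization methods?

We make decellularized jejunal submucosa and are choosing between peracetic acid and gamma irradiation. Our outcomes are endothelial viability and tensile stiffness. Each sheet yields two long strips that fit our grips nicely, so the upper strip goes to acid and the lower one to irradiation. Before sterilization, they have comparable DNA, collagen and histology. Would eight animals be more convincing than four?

Pairing long strips is the usual approach, but it assumes that both sides of the sheet are interchangeable. Pig jejunal submucosa has smooth and wrinkled regions next to each other, and your checks can miss the difference. Endothelial viability on day 7 can run roughly 40 percentage points lower on wrinkled tissue, enough to invert a treatment ranking. Eight animals would just estimate a biased difference more precisely.

Fix the allocation first. Photograph the textures, cut where they meet, and randomly distribute pieces of each between acid and irradiation for every pig. Grow the cells for a week or longer. Calculate acid minus irradiation within each pig's smooth tissue, and again within its wrinkled tissue. Report both means with confidence intervals, counting pigs as replicates, and combine them only if they agree.

Keep stiffness separate by region and pulling direction, since processing can stiffen one region while barely affecting the other.

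The evidence is slim and concerns detergents, so check the regional gap under each sterilization method. Use the variation in your within-region differences to choose animal numbers.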